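**Study guide: tests that lose their contrast**

A mouse alone with twenty marbles often buries about ten, and anxiety drugs are scored by how far they lower that count. A nursing mother with her pups buries almost none, so treated and untreated mothers look alike. In general, a contrast measured in one population may be missing in another, although the borrowed baseline still promises it.

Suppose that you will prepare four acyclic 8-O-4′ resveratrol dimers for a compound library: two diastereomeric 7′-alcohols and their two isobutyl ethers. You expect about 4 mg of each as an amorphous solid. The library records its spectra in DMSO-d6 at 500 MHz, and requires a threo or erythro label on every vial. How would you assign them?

The obvious tool, the H-7′/H-8′ coupling rule, also has a home population.

| Part | Marble test | Coupling rule |
|---|---|---|
| Source | Lone, nonlactating mice | Neolignans, mainly in chloroform |
| Expected contrast | Drug lowers burying | Threo 7–9 Hz, erythro 3–4 Hz |
| New case | Mothers with pups | Stilbene dimers in DMSO |
| Outcome | Both groups near zero | Alcohols at 6.4 and 6.3 Hz |
| False conclusion | The drug is inactive | Erythro is threo |

The analogy prompts the doubt, but the collapse itself has to be learned. It probably reflects averaging by bond rotation.

In DMSO-d6, neither coupling nor ROE distinguishes the alcohols or the ethers, so use carbon shifts. Identify C-7′ and C-8′ by HSQC and HMBC, since their order reverses between alcohols and ethers. Within each pair, provisionally label as threo the isomer with both about 0.5–1 ppm further downfield. Check in acetone-d6 using the alcohols, since ethers are untested there, and expect about 7.0 Hz for threo and 5.8 Hz for erythro.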